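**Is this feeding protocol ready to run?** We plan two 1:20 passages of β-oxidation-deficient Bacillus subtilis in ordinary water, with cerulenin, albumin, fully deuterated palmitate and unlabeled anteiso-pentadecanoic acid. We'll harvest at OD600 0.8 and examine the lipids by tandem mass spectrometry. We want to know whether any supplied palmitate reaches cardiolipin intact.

**Best answer:** Your short series made me pause, because it resembles plans that count on growth to flush out old material. Such calculations give a best case, assuming that nothing new is made. In cerulenin-blocked B. subtilis in heavy water, clearance and adaptation can take five to eight passages where arithmetic suggests two, possibly because some synthesis continues. Anyone claiming a defined membrane needs GC/MS at each passage and an inhibitor control without fatty acids.

But leftovers only mislead when the conclusion depends on their absence. You are asking whether a labeled chain turns up, and native chains, however plentiful, can't pass for fully deuterated palmitate. Partial replacement will do, so run your two passages as written.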